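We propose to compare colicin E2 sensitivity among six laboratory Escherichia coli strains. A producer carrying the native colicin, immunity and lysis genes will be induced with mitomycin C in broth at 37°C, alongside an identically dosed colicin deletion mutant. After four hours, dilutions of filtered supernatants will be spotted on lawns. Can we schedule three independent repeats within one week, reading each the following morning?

**Review**

Most readers will worry that leftover mitomycin C could inhibit the lawns, but the identically dosed mutant will reveal any such effect.

I was more interested in the reliance on induction to supply a protein that works outside its maker. Where nothing carries a product across the intervening barrier, plentiful synthesis can yield little activity. Syringacin M of Pseudomonas syringae, which has no known lysis gene, is an example. Induction can give no suppression in co-culture, probably because the protein stays inside, and the assay needs extra time for drying and regrowth.

That difficulty depends on release failing to follow induction. Your producer carries the native lysis gene, which is induced with the colicin and lets it out into the medium. Mitomycin C therefore provides both production and release, and no drying stage is called for. Three repeats fit comfortably in a week, so induce, filter and spot as proposed.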